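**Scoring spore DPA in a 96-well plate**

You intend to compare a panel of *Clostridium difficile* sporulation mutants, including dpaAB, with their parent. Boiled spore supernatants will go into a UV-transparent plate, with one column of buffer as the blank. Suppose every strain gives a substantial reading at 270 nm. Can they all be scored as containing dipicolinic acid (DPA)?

**Problem:** They cannot. Mutants with almost no DPA, including dpaAB, can give high A270 with no boiling at all. Buffer wells don't contain this background and cannot correct for it.

**Action:** Beside each boiled sample, load supernatant from an equal aliquot of the same preparation kept at 37°C for the same hour. Subtract it, retaining both raw values. Next, assay these supernatants with and without terbium chloride, exciting at 270 nm and reading at 545 nm. Terbium eliminates the false signal, so score each strain by its terbium-dependent fluorescence relative to the parent.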